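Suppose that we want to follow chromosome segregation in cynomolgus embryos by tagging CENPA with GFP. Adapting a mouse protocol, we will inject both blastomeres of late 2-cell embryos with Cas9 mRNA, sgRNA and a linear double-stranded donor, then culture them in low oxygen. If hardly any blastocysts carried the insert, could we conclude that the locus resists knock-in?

That inference treats conditions tuned in one species as a fair test in another. When an optimum fails to carry over, a weakness of the procedure looks like a property of the target.

The imported condition here is injection stage. Waiting until two cells helps in mice, but for unknown reasons it greatly reduces cynomolgus knock-in. Four cells, though nearer monkey genome activation, is worse still. This pattern is thinly documented, yet it is enough to make a verdict against CENPA premature.

Repeat the attempt in zygotes, looking for two pronuclei from about six hours after sperm injection and then injecting 1–3 pl. To curb competing end joining, knock down POLQ transiently with CasRx mRNA (100 ng/µl) and three or four guides (50 ng/µl each). Check the knockdown and sequence both junctions before judging the locus.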